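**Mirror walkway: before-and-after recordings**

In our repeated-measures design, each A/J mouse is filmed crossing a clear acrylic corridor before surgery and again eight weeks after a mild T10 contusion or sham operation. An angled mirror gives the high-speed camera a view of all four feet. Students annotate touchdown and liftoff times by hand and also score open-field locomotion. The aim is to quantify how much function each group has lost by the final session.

The usual analysis looks for a fall in step regularity, but A/J mice start at roughly 50% on CatWalk, with abnormal paw placement too. Mild injury may scarcely worsen either, and subtracting baselines cannot rescue an unresponsive measure.

1. Score girdle support first and four-paw support second for this strain, because these can expose redistributed weight despite disordered stepping. Girdle intervals have exactly two paws down, both front or both hind.
2. Sum each pattern's intervals, divide by the analyzed duration and multiply by 100, so that crossing length does not determine the score.
3. Average at least three continuous, plantar-stepping crossings per session to reduce noise.
4. Compare before-and-after changes with those of concurrent A/J shams, since age and practice also affect gait. Test two-sided, because the direction is uncertain.
5. Adjust for speed, because slowing adds multi-paw contact.
6. Try this on a pilot batch before annotating everything, since the evidence is sparse and comes from CatWalk. Demote measures that stay flat while open-field deficits persist.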